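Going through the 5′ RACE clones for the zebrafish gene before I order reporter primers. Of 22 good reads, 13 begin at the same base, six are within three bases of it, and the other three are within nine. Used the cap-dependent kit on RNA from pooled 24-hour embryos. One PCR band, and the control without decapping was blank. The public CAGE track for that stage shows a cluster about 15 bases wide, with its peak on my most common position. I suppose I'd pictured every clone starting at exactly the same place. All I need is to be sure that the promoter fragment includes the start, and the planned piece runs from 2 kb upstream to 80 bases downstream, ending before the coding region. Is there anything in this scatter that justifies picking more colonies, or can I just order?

Go ahead and order. Pol II normally starts over a small cluster of positions, so 13 of 22 clones at one base, with the rest within nine, is what a well-defined start looks like. Your blank control supports these being capped ends, and the stage-matched CAGE independently gives the same peak and a similar spread.

More colonies would only refine the proportions, which wouldn't change your primers. Call the most common base +1, and your fragment covers every observed start with about 70 bases or more to spare downstream.

As you design the primers, just check that the included leader and cloning junction don't put an ATG ahead of the reporter's own, since that can reduce expression.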